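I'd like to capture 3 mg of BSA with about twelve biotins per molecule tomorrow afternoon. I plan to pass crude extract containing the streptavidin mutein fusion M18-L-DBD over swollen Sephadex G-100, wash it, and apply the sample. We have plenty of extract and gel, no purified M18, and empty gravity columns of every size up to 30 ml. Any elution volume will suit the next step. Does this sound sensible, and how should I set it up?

Yes, use the fusion. Its low ligand density matters when the bed has to be small, because it holds about half as much heavily biotinylated BSA per millilitre as amine-coupled M18 Affi-Gel 15. You can simply pour a bigger bed. Purifying M18 for coupling would cost you time, whereas the fusion is purified and immobilized from extract in one step.

1. Size the bed by dividing the load by the capacity. At about 0.5 mg/ml, 3 mg needs at least 6 ml. Pour 10 ml, which will hold up to about 5 mg.
2. Apply enough clarified extract to saturate the gel. At roughly 5 nmol of tetramer per ml, it will take up about 50 nmol.
3. Wash until unbound extract protein has cleared.
4. Apply the BSA, wash again and elute by your normal procedure, measuring the eluate to find your yield.

Your sample will occupy only about 60% of the available capacity, so go ahead tomorrow with the 10 ml Sephadex column.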